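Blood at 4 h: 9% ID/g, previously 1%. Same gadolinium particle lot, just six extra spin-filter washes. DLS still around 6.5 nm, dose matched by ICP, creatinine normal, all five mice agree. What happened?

My best bet is that the washes removed the smallest particles. At 6.5 nm you are near the renal filtration threshold, where a 1 to 2 nm shift can slow clearance sharply. DLS weights by diameter to the sixth power and can miss it.

The cause needs confirming, so I'd consider these, in order:

1. Washing shifted the size distribution, by losing small particles or forming a few dimers. Use a lower membrane cutoff and avoid spinning nearly dry.

2. The old dose was rich in free chelate or fragments, which clear rapidly, count fully in ICP and are nearly invisible to DLS. To explain the whole ninefold change, they must have carried roughly 90% of its Gd, so check whether recovery fell sharply on washing. If so, keep the extra washes and continue until filtrate Gd reaches a low plateau.

3. Washing altered the surface. Stripping coating or chelates can encourage protein binding, enlarging the particles only once they reach blood. Try gentler purification by gel filtration, and inject promptly.

Size both preparations side by side by Taylor dispersion with ICP-MS detection, fitting a sum of Gaussians to separate particles from fragments. Also spin both once through filters that retain the particles, then measure Gd in the filtrates and any saved washes. A large filterable fraction in only the original supports the second cause. Otherwise, run size exclusion chromatography before and after serum incubation. A shift in buffer points to size, while one appearing only in serum points to the surface.

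Even if sizes match, compare both preparations in at least three mice per time point, at about 5 minutes, 1, 4 and 24 hours, 7 days and your usual interval. Sample blood, urine, tumor, neighboring tissue, kidneys, liver and spleen. Include blood blanks and spikes to catch an assay shift. If liver uptake rises, check enzymes and histology.

Keep the old and new datasets separate, and reset your imaging or irradiation time to when blood and neighboring tissue levels have fallen but tumor remains high. Irradiating while particles still circulate risks amplifying the dose in healthy tissue.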